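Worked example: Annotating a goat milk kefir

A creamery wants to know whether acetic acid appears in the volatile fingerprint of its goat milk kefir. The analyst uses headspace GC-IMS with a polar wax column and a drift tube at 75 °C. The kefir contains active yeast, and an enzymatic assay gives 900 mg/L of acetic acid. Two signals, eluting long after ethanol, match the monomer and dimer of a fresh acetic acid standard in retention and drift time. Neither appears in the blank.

These signals can be assigned to acetic acid in the ordinary way.

Such a match deserves suspicion when a yeast-containing dairy ferment is run on a 5%-phenyl column. There the acid elutes early, and ethyl acetate and diacetyl can together occupy three of its peak positions while the acid itself goes unseen, even near 700 mg/L. Experience differs among laboratories, so users of that phase should check all three standards and a similar low-yeast sample with at least as much acid. If diacetyl overlaps, they can try a drift tube near 120 °C or change to a polar column.

The creamery's column is already polar. Wax retains acetic acid strongly, so it emerges well after ethyl acetate, diacetyl and ethanol. The coelution needed for mistaken identity is absent, and there is no reason to find a comparison product or heat the drift tube further.

The analyst therefore labels the monomer and dimer, records their retention and drift times alongside those of the standard, and notes the clean blank. The report lists acetic acid as detected, with its concentration taken from the enzymatic assay.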